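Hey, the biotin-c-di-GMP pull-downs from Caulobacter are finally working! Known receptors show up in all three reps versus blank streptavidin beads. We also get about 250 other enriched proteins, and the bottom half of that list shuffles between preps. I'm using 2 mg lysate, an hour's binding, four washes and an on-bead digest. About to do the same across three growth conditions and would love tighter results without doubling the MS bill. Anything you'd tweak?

I'd swap the blank beads for a competition control. Split each lysate, preincubate half with free c-di-GMP for 20 to 30 minutes, and give both halves the same probe and beads. Aim for about a 100-fold excess over probe, typically 0.5 to 1 mM. Specific binders should drop, while proteins sticking to the linker or probe-coated surface stay put. Three conditions with three paired biological replicates is still 18 runs.

The shuffling is normal for weak background near the detection limit, and your known receptors say the prep works. Keep the 2 mg, hour's binding and four washes, since harsher washing could cost you weak binders. Just keep wash times identical and move the beads to a fresh tube at the last wash. Adding 1 mM GTP to both halves helps suppress general nucleotide binders.

Rank by paired intensity ratios, require consistent competition, and ask the core about DIA, which usually gives fewer missing values for the same instrument time. Use one bead lot and include all three conditions in each prep batch.

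Growth conditions will also change protein abundance and endogenous c-di-GMP, either of which can mimic altered binding. Desalt the lysates and freeze some input so you can check interesting hits later. Before scaling up, confirm competition of one known receptor by western or a single MS pair.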